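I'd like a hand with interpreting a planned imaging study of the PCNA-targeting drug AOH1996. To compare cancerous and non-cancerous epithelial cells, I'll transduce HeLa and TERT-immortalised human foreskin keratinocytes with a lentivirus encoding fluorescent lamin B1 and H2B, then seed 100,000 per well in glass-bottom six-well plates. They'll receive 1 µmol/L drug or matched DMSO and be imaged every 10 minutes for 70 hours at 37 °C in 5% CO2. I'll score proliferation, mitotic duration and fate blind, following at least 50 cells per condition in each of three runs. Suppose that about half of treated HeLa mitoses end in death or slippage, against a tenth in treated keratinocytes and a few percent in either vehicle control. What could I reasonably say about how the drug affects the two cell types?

You could reasonably say that, at 1 µmol/L, AOH1996 disrupts mitosis much more severely in HeLa than in these non-cancerous keratinocytes. Death or slippage is about five times as frequent per mitosis in treated HeLa. The keratinocytes are relatively spared, although a rise from a few percent to a tenth suggests a modest effect on them too.

The comparison is sound because each line has its own vehicle control, both carry the same reporters and undergo the same imaging, and scoring is blind. Low failure rates in the controls show that labelling and illumination alone are doing little harm. Scoring fate per mitosis also means that the gap cannot arise simply because HeLa divides more often.

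Might telomerase immortalisation make the keratinocytes a misleading comparator? It would have to confer substantial protection against mitotic failure to create this gap. TERT chiefly maintains telomeres, and such lines generally retain p53 responses and a working spindle checkpoint, even though some lose p16. There is little reason to expect protection on that scale. They are a suitable non-transformed comparator, and your conclusion stands with the cells described as TERT-immortalised keratinocytes.

With about 150 cells per condition, 50% versus 10% is well beyond counting noise, provided most tracked cells divide and the three runs agree. The smaller rise in keratinocytes will be less certain. Show each run, treat runs as the replicates, and report death and slippage separately. Your duration data will show whether failure follows prolonged mitotic arrest, and the proliferation curves will show whether keratinocytes keep growing or slow down in interphase.

A fair summary would be: “AOH1996 at 1 µmol/L preferentially caused mitotic death or slippage in HeLa cells compared with TERT-immortalised keratinocytes, consistent with cancer-cell selectivity in this pair of lines.”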